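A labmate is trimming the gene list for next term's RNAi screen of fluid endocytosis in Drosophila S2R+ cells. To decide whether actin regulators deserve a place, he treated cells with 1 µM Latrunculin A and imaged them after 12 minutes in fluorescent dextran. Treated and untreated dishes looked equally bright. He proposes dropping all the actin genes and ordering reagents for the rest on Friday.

He should keep those genes, because his pilot could miss a large requirement for actin. These cells spit out around 40% of their dextran in 5 minutes. Latrunculin A reduces entry by more than half, but it also holds dextran inside, so the dishes can converge well before 12 minutes. A screen with the same timing could overlook any gene that affects both processes.

Before ordering, he should redo the pilot with 1–2 mg/mL dextran for just 1 minute, timing dishes one by one. Pulses of 3, 5 and 10 minutes, all ending at 30 minutes of drug exposure, will show whether a deficit fades.

He should separately load untreated cells for about 2 hours, wash, and follow dextran loss with and without drug, especially during the first 5 minutes. An early uptake deficit plus slower loss would explain his equal brightness.

Published timing is only a starting point, so he should choose a screening pulse within the linear range of his own controls and shorter than 0.2/k, where k is the initial fractional loss per minute.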